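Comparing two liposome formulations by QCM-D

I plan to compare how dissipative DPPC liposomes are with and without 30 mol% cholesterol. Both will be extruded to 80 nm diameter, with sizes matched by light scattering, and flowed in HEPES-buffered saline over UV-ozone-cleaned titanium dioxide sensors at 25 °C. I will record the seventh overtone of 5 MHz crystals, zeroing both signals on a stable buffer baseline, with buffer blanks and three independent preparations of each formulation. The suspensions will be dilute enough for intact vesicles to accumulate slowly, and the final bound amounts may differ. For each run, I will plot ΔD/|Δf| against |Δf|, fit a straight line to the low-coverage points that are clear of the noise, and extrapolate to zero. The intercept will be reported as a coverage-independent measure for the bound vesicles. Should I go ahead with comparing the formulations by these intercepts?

The frequency shift from adsorbed vesicles includes the water inside them and the water they drag along, while much of the dissipation comes from their motion in the surrounding liquid. As neighbours accumulate, they shield one another hydrodynamically, and ΔD/|Δf| usually falls. An endpoint comparison could therefore mistake different bound amounts for different vesicle properties. Your extrapolation addresses this, because at low coverage both signals scale with vesicle number, which cancels in the ratio.

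Size also changes that ratio, but you have matched the diameters. So does the reach of the shear wave, about 90 nm at 35 MHz, but both formulations are measured at the same overtone in the same buffer. Rupture would lower the ratio by mixing bilayer patches with vesicles, although these formulations are expected to stay intact on titanium dioxide. At 25 °C, DPPC is also well below its main transition near 41 °C, so small temperature fluctuations should not change its phase.

A viscosity difference between suspension and buffer can shift both signals without any binding. With dilute vesicles in the same buffer, I would expect that contribution to be negligible. Drift and zeroing errors matter most as Δf approaches zero, where they can bend the plot sharply, but your stable baseline, blanks and exclusion of noisy points deal with that. Slow accumulation should leave plenty of usable points, and the independent preparations will show whether a difference exceeds the variation between batches.

Cholesterol may change how much a vesicle flattens and how freely it rocks on its contact with the oxide. Both would affect the intercept, which would be a difficulty if you wanted to extract a membrane bending modulus. You are asking how dissipative the bound vesicles are, however, and their shape and contact are legitimately part of that property.

Yes, go ahead and compare the intercepts as planned. I am confident they are a suitable measure for these vesicles on this surface at this frequency.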